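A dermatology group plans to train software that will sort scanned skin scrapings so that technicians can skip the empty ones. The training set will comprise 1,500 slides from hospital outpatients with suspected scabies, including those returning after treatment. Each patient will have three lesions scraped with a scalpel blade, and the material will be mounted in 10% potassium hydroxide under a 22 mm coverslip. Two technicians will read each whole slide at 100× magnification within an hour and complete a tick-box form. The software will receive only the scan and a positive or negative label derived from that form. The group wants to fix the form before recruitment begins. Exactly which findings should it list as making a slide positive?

The obvious list is mites, eggs and faecal pellets, but it needs checking against what the label will do, which is decide whether anyone looks at the slide.

Should dead mites and empty shells be excluded because they can persist after successful treatment? That would matter if you were diagnosing active infestation. Here, a slide bearing them still deserves a technician's attention, and a still scan cannot reliably show viability. Excluding them would also give similar images opposite labels.

Could pellets be a poor criterion in this mountant? Potassium hydroxide can degrade them, and isolated ones resemble debris. Their loss is no reason to ignore those that survive, however, and a pellet-only slide is not empty. Requiring recognisable morphology limits false positives. Because the preparation keeps changing, there is also a risk that the scan will differ from what the readers saw.

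Could a slide without scabies still be worth reading? Tinea can mimic scabies, and potassium hydroxide reveals fungi well. If negative slides will go unread, a scabies-only label risks teaching the software to discard a diagnosis your technicians would otherwise have made. Nothing you describe provides a separate fungal examination, so the list should be wider.

I would therefore give separate boxes to Sarcoptes mites at any stage, alive or dead; identifiable mite fragments; eggs; empty eggshells; characteristic faecal pellets (scybala), even alone; fungal hyphae or spores in a recognisable pattern; and other mites or parasites. Any tick makes the slide positive, meaning "needs review" rather than "active scabies".

I am confident about the scabies criteria and fairly confident that the wider list is worthwhile, though I expect it to add only a minority of positives. As precautions, scan immediately before or after reading, and resolve disagreements between readers by joint review before assigning the label.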